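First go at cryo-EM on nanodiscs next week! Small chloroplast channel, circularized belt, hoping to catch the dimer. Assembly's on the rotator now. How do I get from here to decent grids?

Finish detergent removal, take off the beads, spin, and run gel filtration in 20 mM HEPES pH 7.5 and 150 mM NaCl without glycerol. If the channel has a unique tag, remove empties first. Keep fractions separate and check their quality by negative stain or mass photometry. In a tight belt, dimers may elute after monomers, because the second copy displaces lipid and can make the disc more compact. Neither elution order nor mass settles it, so freeze each disc peak and count channels in 2D classes.

Freeze within a day or two of sizing, trying 0.5, 1.5 and 3 mg/mL. Apply 3 µL to glow-discharged R1.2/1.3 grids at 4 °C and 100% humidity, blot for 3 to 5 seconds, and plunge into ethane. Aim for the thinnest ice that holds particles.

For empty holes, concentrate further or try graphene oxide. For preferred orientation, try fluorinated octyl maltoside or tilting. Bring spare sample to screening so you can adjust and refreeze that day.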